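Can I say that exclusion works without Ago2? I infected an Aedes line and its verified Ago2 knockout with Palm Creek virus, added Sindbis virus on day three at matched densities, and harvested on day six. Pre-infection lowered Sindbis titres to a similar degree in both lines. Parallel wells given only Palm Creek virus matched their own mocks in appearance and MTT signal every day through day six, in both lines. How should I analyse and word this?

Best answer: Yes, you can, and the ordinary comparison will do.

This design goes wrong when the first virus injures cells that lack RNA interference. A dying knockout supports the challenger poorly, which can pass for exclusion even if the real mechanism has been lost. Matching densities would not protect you, because the injury can develop after challenge.

However, your wells with Palm Creek virus alone stayed as healthy as their mocks in both lines, right up to harvest. You therefore have no reason to attribute the reduction to damage, and no need to redesign the experiment.

For each line in each independent replicate, calculate exclusion as log10(Sindbis-only titre / pre-infected titre). A value of 1 means a tenfold reduction. Provided the titres are comfortably above your detection limit, compare the lines and give the difference with its confidence interval. Put the MTT readings alongside.

You can then write, "Ago2 was not required for exclusion of Sindbis virus under these conditions." The interval will show how large a partial contribution remains possible.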